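A parasitologist would naturally assume that probes which pass their controls count malaria species fairly. Yet species-specific probes can miss parasites in tissue, possibly because their RNA target is folded, and so exaggerate the better-detected species' share.

Similarly, a bacterial genome assembled from short reads can be nearly full length while lacking half its transfer RNA genes. These sit in repeats that break the assembly at any depth. By different routes, both methods selectively lose part of what they count.

**Exercise**

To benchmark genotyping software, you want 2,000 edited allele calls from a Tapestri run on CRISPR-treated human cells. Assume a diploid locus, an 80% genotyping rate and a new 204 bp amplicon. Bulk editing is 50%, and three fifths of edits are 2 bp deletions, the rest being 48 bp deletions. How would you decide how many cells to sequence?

**Solution**

The calculation depends on varied sequences surviving one process equally well. When one kind is consistently lost, its true abundance overstates the yield. Like the unstained parasites and the repeated genes, the 48 bp deletions may be present but uncounted. Using the bulk rate would suggest 2,500 cells, which might deliver only 1,200 calls.

Short droplet amplicons can under-report deletions above roughly 40 bp despite intact primer sites. The evidence is thin, and poor recovery of shortened products is only a proposed explanation. Still, this 156 bp product falls below the provisional 170 bp warning line.

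Budget on small indels alone: 0.50 × 0.60 = 0.30. You need 2,000 ÷ (2 × 0.80 × 0.30), or about 4,200 cells. Drop the allowance only if a pilot recovers the long deletions at their bulk frequency.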